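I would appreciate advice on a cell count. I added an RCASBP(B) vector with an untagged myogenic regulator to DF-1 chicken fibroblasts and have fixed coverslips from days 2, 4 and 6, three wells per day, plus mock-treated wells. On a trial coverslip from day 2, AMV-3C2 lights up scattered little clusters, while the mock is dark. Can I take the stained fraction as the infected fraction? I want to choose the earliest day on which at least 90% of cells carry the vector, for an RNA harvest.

Yes, you can. AMV-3C2 recognizes p19 Gag, and it misleads when chicken cells make Gag from their own subgroup E proviruses. That is common in embryos from ordinary SPF flocks, where it differs between individuals and can resemble infected clones, so such tissue calls for a subgroup-specific envelope stain. Your cells are DF-1, a line derived from line 0 chickens, which lack those loci. That source of Gag is absent, and small clusters are what you would expect early as the vector passes to neighboring and daughter cells. The standard stain is all you need.

1. Permeabilize and block the coverslips from all three days together, including the mocks.
2. Incubate with AMV-3C2 at the dilution that worked in your trial. Wash, then add a fluorescent anti-mouse secondary and a nuclear stain. Leave the primary off one spare infected coverslip to check the secondary.
3. Set the exposure on a brightly stained sample without saturating it, and use that setting throughout. Place the positive threshold just above the cytoplasmic background of the mocks.
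4. Choose fields using only the nuclear channel, so that bright clusters do not draw your eye. Cover the center and edges, and count several hundred cells per well.
5. For each well, calculate the infected percentage as 100 times the number of p19-positive cells divided by the number of nuclei. Report the mean and range of the three wells for each day.
6. Pick the first day on which all three wells reach 90%. Newly infected cells take time to accumulate Gag, so early counts may run slightly low. If no day qualifies, extend the time course.
7. At the chosen day, confirm expression of your regulator by RT-qPCR or an antibody against it. Gag shows that the vector is present, but it does not show that the insert is intact and expressed.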